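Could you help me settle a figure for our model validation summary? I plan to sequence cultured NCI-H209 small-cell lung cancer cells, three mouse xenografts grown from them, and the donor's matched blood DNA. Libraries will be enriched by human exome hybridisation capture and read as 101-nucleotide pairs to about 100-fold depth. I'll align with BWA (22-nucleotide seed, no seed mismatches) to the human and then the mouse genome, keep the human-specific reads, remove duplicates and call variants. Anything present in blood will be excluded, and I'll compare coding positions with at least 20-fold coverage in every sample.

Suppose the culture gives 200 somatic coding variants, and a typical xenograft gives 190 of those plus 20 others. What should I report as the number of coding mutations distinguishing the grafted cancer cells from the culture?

The arithmetic gives 20 variants found only in the xenograft and 10 found only in the culture, or 30 differences. Whether these belong to the cancer cells depends mainly on two things.

The first is mouse stroma. Conserved mouse exons can be captured and aligned to human genes, where species differences resemble mutations that human blood cannot subtract. However, keeping only human-specific reads removes those that also align to mouse. A contaminating read must therefore match human well enough to align while failing against its own genome. A sequencing error in the strict seed would usually spoil both alignments. Host-strain polymorphisms or gaps in the mouse reference could allow local leakage, but a false call needs several such reads at one position, after capture has already favoured human DNA. This could explain an occasional call, but is unlikely to explain most of the 20. Survivors would tend to cluster on the same reads and match the mouse base, which is easy to check.

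The second is detection near the calling threshold. At 20-fold coverage, a variant in half the reads will almost never be missed, whereas one in a tenth has only about two supporting reads. At the typical 100-fold depth this mainly affects minor subclones, so some differences may be shifts in frequency. Inspecting the reads at each discordant site in the other sample will identify these.

The figure to report is 30 coding variant calls distinguishing a typical xenograft from the culture, comprising 20 gained and 10 no longer detected, with 190 of 200 culture variants (95%) retained. State that this applies to positions covered at least 20-fold in every sample, and avoid describing the 20 as newly arisen in the mouse, since they may have been rare in the culture.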